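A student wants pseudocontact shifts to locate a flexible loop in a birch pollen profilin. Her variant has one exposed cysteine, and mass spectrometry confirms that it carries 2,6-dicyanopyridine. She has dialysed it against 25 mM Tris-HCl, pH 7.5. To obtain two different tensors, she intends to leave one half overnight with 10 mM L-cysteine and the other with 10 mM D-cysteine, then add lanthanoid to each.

Her dialysis buffer contains no NaCl, and her cysteine is fifty times more dilute than this reaction calls for.

**1. What will the tubes probably contain by morning?**

They will hold mostly unchanged conjugate. Unlike related cyanopyridine reactions, this condensation is slow and salt-dependent. Correcting only the salt would typically leave one nitrile unreacted, so both conditions need changing.

**2. How should she set up each half?**

She should use 0.5 M of the chosen cysteine enantiomer plus 300 mM NaCl, with 50 µM profilin, 10 mM TCEP and 50 mM Tris-HCl at a final pH of 7.5. Half an hour at 25 °C should convert both nitriles.

**3. How can she tell that this works for a pollen protein?**

She should look for a further 208 Da on the conjugate before removing the salt. An increase of just 104 Da signals a single addition and should prompt her to recheck both concentrations. The recipe suits several proteins, but evidence on the size of the salt effect is thin, so her own mass spectrum decides.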